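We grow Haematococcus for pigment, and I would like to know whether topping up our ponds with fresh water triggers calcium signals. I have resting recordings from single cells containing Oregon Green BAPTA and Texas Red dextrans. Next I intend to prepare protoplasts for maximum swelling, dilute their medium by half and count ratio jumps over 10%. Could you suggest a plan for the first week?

Make intact cells your main sample, with protoplasts alongside. In Chlamydomonas, wall-deficient cells can lack hypo-osmotic spikes despite responding strongly to salt, so wall removal cannot be assumed to increase sensitivity. That evidence is slim and may not transfer to your species.

Give intact cells a rapid switch to water containing 50 µM CaCl₂, since halving the medium may be insufficient, then try pond-like dilutions. Watch protoplasts for bursting. Begin scoring at 3% above baseline for two consecutive frames, as 10% could hide real spikes, and recalibrate against unstimulated Haematococcus.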